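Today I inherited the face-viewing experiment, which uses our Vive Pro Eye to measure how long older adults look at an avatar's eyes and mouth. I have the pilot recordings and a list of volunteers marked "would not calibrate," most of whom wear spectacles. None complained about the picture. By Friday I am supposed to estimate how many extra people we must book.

I can't estimate losses until I've refitted these people. Spectacles can shove the bottom rubber flaps across the infrared illuminators without spoiling the picture, so the lack of complaints proves little. I'll run the headset beforehand to limit fogging, hold the flaps down clear of the lenses during fitting, confirm they stay there, and recalibrate with spectacles on. I expect most to pass, but the support is informal, so I'll count for myself. Their gaze will still have more error and scatter, so I must check that eyes and mouth remain distinguishable.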